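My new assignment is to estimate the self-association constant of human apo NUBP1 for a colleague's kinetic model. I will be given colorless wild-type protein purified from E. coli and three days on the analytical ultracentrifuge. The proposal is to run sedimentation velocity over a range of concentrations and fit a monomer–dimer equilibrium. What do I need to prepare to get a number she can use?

The starting material matters more than the fit. Recombinant NUBP1 can be all dimer with hardly any cluster, even in 5 mM DTT, yet it runs as a monomer after strong chelation. Fitting the stock as supplied could make me report very tight apo association and erase the cluster-dependent switch from her model.

1. I will incubate protein overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid (PDC) and 25 mM MOPS, pH 7.0, beside a mock containing salt at equal ionic strength.

2. I will compare both with untreated stock and a fold-checked C-terminal double-alanine mutant by gel filtration, at equal concentration in 5 mM DTT. I need monomer from the PDC sample and the mutant only. Otherwise I will stop to check folding, free thiols and residual metal. Even a monomer needs metal analysis before I call it metal-free.

3. I will remove the PDC, then reconstitute portions of treated protein and mutant anaerobically overnight at room temperature. The buffer will be 50 mM Tris, 100 mM NaCl and 5 mM DTT, pH 8.0, with up to 12-fold FeCl3 and Na2S. One sample will omit sulfide.

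4. I will desalt and promptly measure size, iron and sulfide. Pairing that needs both sulfide and the cysteines is due to cluster. If iron suffices, I will retest with the donor GLRX3. I expect just over half to dimerize, but that fraction cannot supply a constant. The bridge is lost over hours, and most such dimers seem to hold only N-terminal clusters.

5. I will centrifuge a dilution series of the working apo protein and fit Kd = [M]²/[D], with total subunit concentration equal to [M] + 2[D]. The association constant is 1/Kd.

I will give her the constant from the chelated series, or a lower limit on Kd if no dimer appears.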